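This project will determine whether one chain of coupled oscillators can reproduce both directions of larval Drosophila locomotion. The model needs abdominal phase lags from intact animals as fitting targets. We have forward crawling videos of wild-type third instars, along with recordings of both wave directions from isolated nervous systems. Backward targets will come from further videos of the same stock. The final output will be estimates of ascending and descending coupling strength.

**Acquisition.** The coupling estimates depend on having sustained backward rhythms to fit. Free larvae spend less than 1% of their time in reverse, and prodding is too transient to maintain a rhythm. We will therefore knot one filament of dental floss around each thorax and keep it on throughout filming. This evokes 3–10 backward waves per bout, with abdominal phase lags resembling those of the isolated nervous system. Tension will be piloted to indent the cuticle while preserving peristalsis.

**Fitting targets.** Only straight bouts with at least three waves will qualify. We will extract A1–A7 lengths and compute multitaper coherence against A7 at its dominant frequency. Significantly coherent segments will enter a regression of unwrapped phase on segment number. Each larva will contribute one mean slope, expected to be near a tenth of a cycle per segment in magnitude.

**Limits.** Support for the resemblance to isolated preparations is modest, so we will check it against our own recordings before fitting. Thoracic motion will be excluded, and constriction-induced periods will not be treated as spontaneous ones.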